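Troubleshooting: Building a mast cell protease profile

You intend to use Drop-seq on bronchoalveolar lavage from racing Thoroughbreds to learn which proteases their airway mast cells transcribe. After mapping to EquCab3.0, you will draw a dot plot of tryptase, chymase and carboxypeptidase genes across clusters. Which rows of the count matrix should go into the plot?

Align the protein of your annotation's RET entry with human tryptases NP_003285.2 and NP_077078.5 before choosing rows. The gene labelled RET marks horse lavage mast cells on both Drop-seq and HIVE, under at least one EquCab3.0 annotation, and is probably a tryptase. Because TPSAB1 and TPSB2 reportedly do not appear by name, a plot assembled from familiar symbols could make the cells look tryptase-negative.

Take the protein from the very release that generated your matrix, and search that release for both tryptase symbols as well. If either has counts, plot it.

If the RET product is a kinase of some 1,100 residues, keep the symbol and find tryptase by searching your reference with the human sequences.

If it is a close tryptase match of some 275 residues with the His-Asp-Ser triad, confirm that its counts lie in the cluster expressing MS4A2 and FCER1A. This identifies the family without settling the paralogue. Add the row to the plot as "tryptase (annotated as RET)" and carry that identity into your orthologue and pathway tables.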